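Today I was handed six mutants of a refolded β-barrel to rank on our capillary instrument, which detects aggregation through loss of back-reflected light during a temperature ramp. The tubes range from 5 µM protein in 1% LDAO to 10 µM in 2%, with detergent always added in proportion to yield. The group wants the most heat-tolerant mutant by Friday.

Most people would load the tubes directly, trusting the shared ratio. But I might just be ranking yields: richer samples can aggregate later, seemingly because detergent's protection outruns the harm from added protein, even with micelles to spare. That isn't established for our barrel, so I'll take one mutant through a fivefold protein range at unchanged LDAO, plus an eightfold range scaling both together. I need both because their slopes may have opposite signs. Then I'll bring all six to one composition, provisionally 5 µM and 1%, and ramp them together.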